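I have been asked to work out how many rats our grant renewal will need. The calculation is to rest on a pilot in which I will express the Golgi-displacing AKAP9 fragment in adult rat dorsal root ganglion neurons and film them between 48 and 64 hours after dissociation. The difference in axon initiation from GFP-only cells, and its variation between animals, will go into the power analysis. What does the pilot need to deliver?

I need an effect size that describes initiation. The fragment cuts long-term viability in these neurons, so I could end up with empty movies, or budget animals around a difference inflated by dying cells.

I'll keep it for brief assays in healthy cultures and build the pilot on CRISPR knockout. That means nucleofecting BFP-marked Cas9 against AKAP9 plus membrane GFP, 0.5–1 µg apiece and within 2 µg overall. A non-targeting guide at the same DNA dose becomes my comparator. Sister coverslips get AKAP9 and GM130 staining at 48 hours.

For each rat, I'll divide the neurons that initiate by the living, initially axonless neurons, scoring blind. Deaths get their own column.

I can't assume knockout is gentler. Its survival advantage is unproven, and if the loss of Golgi AKAP9 is what hurts, death may simply come later. I'll therefore track marked cells from 24 to 88 hours.

The effect size goes into the grant only if depletion is clear, controls grow axons, survival is equal and another guide gives the same defect.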